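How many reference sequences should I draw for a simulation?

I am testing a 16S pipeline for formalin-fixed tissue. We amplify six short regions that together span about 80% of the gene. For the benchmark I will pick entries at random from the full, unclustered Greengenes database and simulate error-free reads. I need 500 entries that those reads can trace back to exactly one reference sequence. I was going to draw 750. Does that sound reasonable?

Best answer: Expect only about 300 usable entries from 750. Greengenes is packed with near-identical sequences, and an entry stops being unique if just one neighbour differs from it only in bases you never read. A panel like yours singles out roughly two entries in five, compared with one in five for V4.

That rate rests on one database and one panel, so count yours. Remove duplicates and choose a rule for ambiguous bases. Run in silico PCR on the whole database, allowing two mismatches per primer, and keep only the bases your reads cover, without primers. Group entries that match in all six regions, treating failed amplification as its own state. The fraction of entries that amplify and sit alone is p.

For a 99% chance of success, take the smallest N with Np − 2.33√(Np(1−p)) ≥ 500. If you cannot count first, p = 0.39 gives about 1,390 draws, and a safer 0.35 gives about 1,560. Afterwards, check each drawn entry against all of Greengenes, since its twin probably wasn't drawn.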